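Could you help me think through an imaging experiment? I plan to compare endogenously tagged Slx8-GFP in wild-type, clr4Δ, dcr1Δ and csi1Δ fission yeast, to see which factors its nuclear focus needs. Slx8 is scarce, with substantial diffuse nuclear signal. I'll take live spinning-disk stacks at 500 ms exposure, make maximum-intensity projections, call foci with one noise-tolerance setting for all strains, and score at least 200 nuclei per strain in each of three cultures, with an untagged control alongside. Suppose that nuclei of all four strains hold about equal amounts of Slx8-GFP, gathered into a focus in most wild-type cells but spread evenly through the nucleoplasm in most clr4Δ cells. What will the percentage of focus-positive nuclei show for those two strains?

A maximum-intensity projection keeps the brightest value through the stack at each position, and a noise-tolerance detector calls peaks that rise above their surroundings by a set amount. It therefore responds to local concentration. A diffraction-limited spot occupies very roughly 1% of the nuclear volume, so even a modest share of the Slx8-GFP gathered there will stand out.

Could the dispersed protein in clr4Δ brighten the nucleoplasm enough to produce false calls? That would require a tolerance low enough to pick up noise or the nuclear glow itself. Wild-type nuclei already have substantial diffuse signal, and redistributing one focus should add only modestly to it. A setting that separates wild-type foci from their nucleoplasm should therefore carry over. Choose it on tagged cells, since the untagged strain lacks that background.

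The percentage of focus-positive nuclei will be high in wild type and much lower in clr4Δ, reflecting the real redistribution. With equal nuclear amounts in both, you can conclude that Clr4 is needed, directly or indirectly, to concentrate Slx8 into its focus.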